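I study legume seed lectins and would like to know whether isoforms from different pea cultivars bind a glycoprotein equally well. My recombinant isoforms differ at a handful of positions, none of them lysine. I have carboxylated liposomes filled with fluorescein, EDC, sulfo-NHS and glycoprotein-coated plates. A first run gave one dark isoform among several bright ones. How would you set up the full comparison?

Liposome fluorescence reflects how much lectin is attached and which way it points, as well as how well it binds. With EDC/sulfo-NHS, a few non-lysine differences can probably shift the first two, so your dark isoform may be fully active.

Build every isoform with an identical Avi-tag at an end remote from the sugar pocket. Label it using BirA, wash out free biotin, and add matching molar quantities to aliquots of one streptavidin liposome preparation. Compare those signals, and regard the earlier blank as a possible attachment artifact.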